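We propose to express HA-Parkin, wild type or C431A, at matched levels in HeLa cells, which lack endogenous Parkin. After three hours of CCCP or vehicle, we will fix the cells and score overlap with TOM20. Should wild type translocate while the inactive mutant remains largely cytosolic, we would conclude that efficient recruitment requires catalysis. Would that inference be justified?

Review. This design combines a tag with a mutation, and a tag's own interactions can magnify or mask a mutant's defect. Yeast relying on the weakened dbf2-2 kinase die when it gains even an uninduced degradation tag, probably from a further loss of activity.

For Parkin C431A, the known masking of its recruitment defect comes from tags that self-associate. GST and Ash do so, and bring the dead enzyme onto mitochondria without ubiquitination feedback, probably by multivalent binding to sparse phospho-ubiquitin.

The proposal uses HA, a short epitope that does not link Parkin molecules together. With this tag, in Parkin-free cells, recruitment shows its dependence on feedback. The inference is sound as worded. Proceed with these constructs, scoring over 100 cells per condition in each of three experiments.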